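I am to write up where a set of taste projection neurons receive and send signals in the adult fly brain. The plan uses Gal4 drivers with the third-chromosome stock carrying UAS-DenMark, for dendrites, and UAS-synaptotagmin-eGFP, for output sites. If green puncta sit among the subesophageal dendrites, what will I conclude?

A rushed write-up would announce dendritic output without evidence for it. This stock turns the adult subesophageal zone green with different taste projection neuron drivers, whether dendrites or terminals occupy it. I suspect stray reporter expression.

So I will first compare several Gal4-free brains, with reporter dose, staining and imaging matched. On anything clearly brighter, I will try third-color membrane labeling to see whether puncta follow my neuron's branches, then an independent release-site marker with its own Gal4-free control. I will write "local output" only for puncta passing both.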